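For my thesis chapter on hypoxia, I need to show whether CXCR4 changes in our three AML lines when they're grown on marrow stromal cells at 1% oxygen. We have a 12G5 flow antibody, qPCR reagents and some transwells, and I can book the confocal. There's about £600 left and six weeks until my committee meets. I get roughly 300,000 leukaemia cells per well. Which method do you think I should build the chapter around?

I'd build it around flow cytometry with 12G5. It measures surface CXCR4, separates leukaemia cells from stroma, and needs only about 100,000 cells per stain.

1. Spend week one titrating the antibody and piloting 24 and 48 hours. Compare each line with and without stroma, at 21% and 1% oxygen.
2. Use weeks two to four for three or four independent repeats, keeping the remainder for follow-up and writing.
3. Harvest promptly onto ice, since reoxygenation and handling alter CXCR4. Collect loose and attached cells identically across conditions, avoiding trypsin.
4. Block Fc receptors and stain for 30 minutes at 4°C with CD45 and a viability dye. Include a fluorescence-minus-one control and report median fluorescence.

The main trap is that stromal CXCL12 internalises CXCR4 and can compete with 12G5, so lower staining needn't mean lower expression. Masking varies between systems, so check in week one by loading cells with CXCL12 on ice. If staining falls, find a brief, cold acid wash that restores it without harming unloaded cells, then stain each condition with and without that wash. Add qPCR to test transcription, using sorted cells or cells separated from stroma by 0.4 µm inserts. Include VEGFA as a hypoxia control and a validated reference such as RPLP0, because hypoxia induces GAPDH.

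If surface levels change, test migration towards 100 ng/mL CXCL12 through 5 to 8 µm pores for three to four hours, with an AMD3100 control. I'd spend the money there and on CD45, and book the confocal only if surface and RNA results disagree, to look for internalised receptor.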